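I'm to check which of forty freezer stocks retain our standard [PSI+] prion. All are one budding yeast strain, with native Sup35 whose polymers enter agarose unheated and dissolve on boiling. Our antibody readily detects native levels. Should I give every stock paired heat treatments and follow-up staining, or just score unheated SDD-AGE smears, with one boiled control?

Weak signal would be most people's first concern, but the antibody is sensitive enough. I do notice that a single pattern will decide each stock's fate, and rigid filters can drop real cases. A genome program's fixed read-depth requirement, for instance, can hide a true large deletion.

That kind of loss requires positives that lack the expected property. With unfamiliar prion domains they exist: some amyloid persists through boiling, or appears in the gel only after it. But I'm following one characterized prion in its usual host, and it's already known to migrate unheated and melt when boiled. Conventional scoring was built on exactly this material.

I'll take the simpler route: a gentle clearing spin, seven minutes in 1% SDS at room temperature, then 1.8% agarose beside the usual controls. A smear means the prion is retained, and monomer alone means none was detected.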